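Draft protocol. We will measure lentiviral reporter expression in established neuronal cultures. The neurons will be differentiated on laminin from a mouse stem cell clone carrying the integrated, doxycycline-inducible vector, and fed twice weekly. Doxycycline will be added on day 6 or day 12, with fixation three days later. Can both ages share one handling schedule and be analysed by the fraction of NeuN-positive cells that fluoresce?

Comments. The two groups will differ in how much material surrounds their cells, and a denser covering can make a sample seem less responsive simply by excluding what is applied. When lentiviral particles are added to maturing neurons, hyaluronan-rich matrix probably does this, and hyaluronidase improves labelling.

Such sieving requires a bulky particle that has yet to enter. These neurons inherit the vector, and doxycycline is far smaller than the matrix pores. One schedule will serve, with no digestion.

1. Induce both ages with the same dose.
2. Fix after three days, alongside uninduced wells.
3. Compare the fluorescent fractions, using independent differentiations as replicates.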